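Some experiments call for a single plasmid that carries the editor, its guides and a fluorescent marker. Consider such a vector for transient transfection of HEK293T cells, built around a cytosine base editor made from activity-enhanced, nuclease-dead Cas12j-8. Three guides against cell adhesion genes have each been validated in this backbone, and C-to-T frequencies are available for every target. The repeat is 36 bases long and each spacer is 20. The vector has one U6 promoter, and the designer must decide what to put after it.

The usual approach is to separate the guides with tRNAs or ribozymes. Cas12j processes its arrays in vitro with the RuvC site, so a RuvC-dead editor would seem to need help. The flaw is that this purified reaction does not predict editing in cells. In HEK293T cells, engineered dead Cas12j-8 editors work at three sites from a plain repeat-spacer array about as well as from single guides. Editing also persists without a 3′ HDV ribozyme. The first construct should therefore be a bare array.

1. Retain the activity-enhanced protein, since wild-type Cas12j-8 editors are weak even with one guide.
2. After U6, place repeat, spacer 1, repeat, spacer 2, repeat, spacer 3 and the terminator. Use the validated repeat and spacers.
3. Calculate the length as guide number × (repeat length + spacer length), plus about seven bases for initiation and termination. Here, 3 × (36 + 20) + 7 = 175 bases before cloning ends. Two tRNAs would add about 140 bases, or 80%.
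4. Transfect replicate wells with the array vector, each single-guide vector, and a mixture of the three. Hold the editor and total guide DNA constant.
5. At each target, divide array editing by control editing at the same base. Expect ratios near one, and keep the array if it matches the mixture within replicate variation.
6. If both array and mixture trail the single guides, suspect guide dose or competition for the editor.
7. If only the array trails, try another spacer order, a terminal repeat or a 3′ ribozyme, and then internal processing elements. None is a proven fix.

The evidence is thin, especially for omitting the ribozyme. Repeat the comparison for longer arrays, other cells, low-copy delivery or other Cas12j proteins, and do not extend the conclusion to purified reactions. Success shows neither that tRNAs are harmful nor that the dead protein processes RNA, since how the guides become functional is unknown.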